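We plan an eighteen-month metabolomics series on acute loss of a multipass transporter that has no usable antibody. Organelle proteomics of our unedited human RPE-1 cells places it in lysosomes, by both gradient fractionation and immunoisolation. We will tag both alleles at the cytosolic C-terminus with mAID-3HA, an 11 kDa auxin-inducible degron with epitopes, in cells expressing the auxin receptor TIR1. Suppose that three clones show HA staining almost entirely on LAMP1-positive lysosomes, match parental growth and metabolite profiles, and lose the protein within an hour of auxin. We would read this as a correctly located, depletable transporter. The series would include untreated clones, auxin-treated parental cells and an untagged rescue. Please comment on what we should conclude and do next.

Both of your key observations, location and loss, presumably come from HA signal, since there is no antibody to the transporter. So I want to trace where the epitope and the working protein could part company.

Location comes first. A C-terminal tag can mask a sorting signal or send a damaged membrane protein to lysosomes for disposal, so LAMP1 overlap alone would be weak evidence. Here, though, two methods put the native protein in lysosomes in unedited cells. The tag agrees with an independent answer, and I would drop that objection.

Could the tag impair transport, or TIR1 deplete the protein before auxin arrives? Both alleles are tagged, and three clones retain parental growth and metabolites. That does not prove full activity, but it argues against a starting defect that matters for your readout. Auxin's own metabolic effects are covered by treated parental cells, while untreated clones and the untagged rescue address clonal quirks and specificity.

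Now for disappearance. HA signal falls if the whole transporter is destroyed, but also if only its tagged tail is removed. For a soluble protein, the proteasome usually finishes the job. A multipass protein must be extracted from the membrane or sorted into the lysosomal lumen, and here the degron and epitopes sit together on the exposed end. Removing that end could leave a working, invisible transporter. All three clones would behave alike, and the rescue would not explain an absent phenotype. Does anything you describe point that way? A tail prone to clipping should also come off without auxin, yet HA stays on lysosomes in all three clones until auxin arrives, and then goes within an hour. Auxin does not cut the degron. It recruits a ubiquitin ligase, and ubiquitinated membrane proteins are generally extracted and degraded, or sorted whole into the lysosomal lumen. A working remnant would need that process to stop after the tail and spare the rest in a large share of molecules. That is conceivable, but nothing here suggests it, and prompt, auxin-dependent loss is what ordinary degradation predicts. I would not hold up the series for it.

The speed also supports the location. TIR1 cannot reach material already inside a lysosome, so the stained protein should be in the limiting membrane with its tail facing the cytosol, in the same organelle where both of your methods found the untagged protein.

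I would conclude, with good confidence, that you have a correctly located, rapidly depletable transporter. Start the metabolomics series with these three clones, keeping the untreated clones, auxin-treated parental cells and untagged rescue as you planned.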